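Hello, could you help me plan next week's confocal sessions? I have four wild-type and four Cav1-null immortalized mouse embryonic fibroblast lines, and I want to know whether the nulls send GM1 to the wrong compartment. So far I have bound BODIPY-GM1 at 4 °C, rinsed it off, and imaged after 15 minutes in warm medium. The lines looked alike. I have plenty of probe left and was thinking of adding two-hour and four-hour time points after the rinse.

Your rinse ends the lipid supply, so every later time point would follow the same small dose. The defect emerges under sustained excess. Caveolae are a slow, minor route, and early uptake probably reflects other pathways.

On the first day, keep all eight lines in 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C. Wash and chase for 1 hour at 37 °C without probe, adding 20 nM LysoTracker Deep Red toward the end. Image live, and calculate each cell's background-corrected BODIPY signal in LysoTracker-positive structures as a fraction of its total. Expect a Golgi-like pool in wild type and bright lysosomal puncta in nulls. Run cold-bound and 15-minute dishes alongside, since matching results argue against unequal labeling or early trafficking.

On the second day, repeat the loading and measure retention by flow cytometry, which should be higher in nulls. Also load 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and look for inclusions with 0.5 µM Nile red.

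Labs disagree about this phenotype, so verify it across your lines and test whether restoring caveolin 1 reverses it.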